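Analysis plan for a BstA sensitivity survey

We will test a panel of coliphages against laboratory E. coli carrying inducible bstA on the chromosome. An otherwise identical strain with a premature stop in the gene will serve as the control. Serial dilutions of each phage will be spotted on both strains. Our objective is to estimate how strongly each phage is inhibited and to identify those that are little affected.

Each phage will have two outcomes, plaque reduction and reduction of multiplication in liquid. In this system the second frequently reveals greater protection, so classification from spots alone would risk overlooking sensitive phages.

Liquid data will come from three independent cultures per strain, diluted from stationary phase to OD600 0.4 in LB. Cells for lambda, P1 and phi80 will instead be grown to that density, with 0.2% maltose, 10 mM CaCl2 and 10 mM MgSO4 added to infections and lawns. After 15 minutes of induction at 37°C, 0.2 mL samples will receive a final 100–1000 PFU/mL and shake for 2–4 hours at 37°C (30°C for phi80). They will be vortexed with 20 μL of chloroform, centrifuged and titered on a susceptible host lacking the defense.

Multiplication equals final titer divided by input titer. Fold protection equals control multiplication divided by BstA multiplication. Valid runs require unimpaired growth after induction and control phage that multiplies well without plateauing.

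Outcomes will be reported separately. A phage strongly inhibited only in liquid will be classed as sensitive in that assay and retained for follow-up.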